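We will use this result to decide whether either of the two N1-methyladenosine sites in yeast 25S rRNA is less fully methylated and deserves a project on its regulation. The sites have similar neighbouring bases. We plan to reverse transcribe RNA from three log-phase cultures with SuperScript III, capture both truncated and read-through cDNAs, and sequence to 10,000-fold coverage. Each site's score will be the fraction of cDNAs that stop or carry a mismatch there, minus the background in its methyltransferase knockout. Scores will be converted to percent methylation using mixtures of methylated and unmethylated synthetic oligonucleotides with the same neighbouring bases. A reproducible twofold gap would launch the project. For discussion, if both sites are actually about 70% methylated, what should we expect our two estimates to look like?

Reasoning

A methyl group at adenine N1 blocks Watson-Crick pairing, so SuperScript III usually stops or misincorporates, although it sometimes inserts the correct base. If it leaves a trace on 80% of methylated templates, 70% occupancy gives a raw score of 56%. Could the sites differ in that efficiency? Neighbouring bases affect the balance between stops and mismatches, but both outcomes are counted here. What goes uncounted is correct insertion opposite the methylated base. Would a synthetic oligonucleotide reproduce how often that happens in full-length 25S rRNA? Nothing in the plan tests this. Each score is occupancy multiplied by detection efficiency, so a score of 28% could mean 35% methylation detected at 80%, or 70% detected at 40%. Replicates and knockout subtraction cannot separate those cases.

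How far efficiencies really diverge is an empirical matter that I could not calculate from these details. With this enzyme, similar flanking bases can accompany strong detection at one native site and weak detection at another, which matching oligonucleotides need not correct. Support for this is narrow, and a role for folding is conjecture.

So the estimates may differ greatly, possibly past your twofold threshold, despite equal methylation. I would isolate a fragment around each site from the same RNA preparation and quantify its methylation by LC-MS against an isotope-labelled standard, letting that decide the project. I cannot be sure a false gap will appear, but sequencing alone would not identify it as false.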